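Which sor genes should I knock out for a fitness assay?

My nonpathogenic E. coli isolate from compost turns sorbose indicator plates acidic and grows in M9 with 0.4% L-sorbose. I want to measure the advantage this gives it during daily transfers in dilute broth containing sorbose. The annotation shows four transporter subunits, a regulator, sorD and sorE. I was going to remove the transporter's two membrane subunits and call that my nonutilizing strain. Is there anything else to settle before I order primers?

A fitness comparison reveals a sugar's nutritional value only if the mutant gains nothing from the sugar and is unharmed by it. Your design risks failing the first condition. E. coli lacking sorAM can still grow on sorbose, probably because other phosphotransferase systems feed the remaining enzymes. You could miss most or all of the advantage.

First, make an in-frame deletion of sorE. Its product, sorbose-1-phosphate reductase, performs the first dedicated reaction after entry. Look through your genome for possible replacements. SorD is a less reliable choice because sorbitol metabolism has an equivalent enzyme.

Second, put washed mutant and parent cells into M9 with sorbose and M9 without carbon. Allow roughly 72 hours, as a culture that looks negative overnight may start growing on the second day.

Third, test whether sorbose hurts the mutant. Record replicate broth curves for both strains and compute R = area under the curve with sorbose / area without. For the mutant, a value indistinguishable from one suggests a clean block. A higher value, particularly with acid production, points to leftover utilization. A lower one shows inhibition, possibly from accumulated sorbose phosphate.

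Fourth, if you see inhibition, reduce the sorbose stepwise and look for a concentration at which only the parent responds.

Fifth, make sure glucose growth is normal and that putting sorE back restores sorbose use.

Sixth, carry out your transfers in broth both with and without sorbose. Your competitive index is (final mutant / final parent) / (initial mutant / initial parent). Expect about one in plain broth. If you could not eliminate inhibition, describe the sorbose result as the combined cost of sensitivity and lost nutrition.

This advice has not been established across strains or concentrations, and both the alternative uptake and the toxic intermediate are inferences. I also cannot say whether removing all four subunits would work. The second and third steps will tell you whether any mutant you build is suitable.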